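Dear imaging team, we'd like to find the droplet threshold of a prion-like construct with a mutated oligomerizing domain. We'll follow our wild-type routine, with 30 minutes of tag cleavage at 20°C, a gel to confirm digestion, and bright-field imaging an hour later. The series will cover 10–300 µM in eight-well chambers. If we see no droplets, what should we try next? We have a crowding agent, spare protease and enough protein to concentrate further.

Thanks for the details. Your routine was built around a vigorous sample and is now being applied to a handicapped one. When timing is inherited like that, a response that is still on its way gets read as no response. Something similar happens with splice-altering molecules in lab-grown retina: they look feeble after the few days that suffice in flat cultures, tempting people to use toxic doses, although their effect builds over weeks.

For you, raising the dose would mean adding protein or crowder. You might get droplets, but wrongly conclude that the threshold in your original buffer exceeds 300 µM.

Try waiting first. Weakly interacting prion-like constructs can stay clear for 10–12 hours after digestion is complete, even above their eventual threshold, probably because droplets are slow to nucleate. Seal the chambers right after adding protease, so that they can't dry down, and leave them at 20°C alongside a wild-type series. We'll image both at the same age, at least 12 hours, and again at 24 to see whether the boundary is still moving. Until then, record the threshold as undetermined.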